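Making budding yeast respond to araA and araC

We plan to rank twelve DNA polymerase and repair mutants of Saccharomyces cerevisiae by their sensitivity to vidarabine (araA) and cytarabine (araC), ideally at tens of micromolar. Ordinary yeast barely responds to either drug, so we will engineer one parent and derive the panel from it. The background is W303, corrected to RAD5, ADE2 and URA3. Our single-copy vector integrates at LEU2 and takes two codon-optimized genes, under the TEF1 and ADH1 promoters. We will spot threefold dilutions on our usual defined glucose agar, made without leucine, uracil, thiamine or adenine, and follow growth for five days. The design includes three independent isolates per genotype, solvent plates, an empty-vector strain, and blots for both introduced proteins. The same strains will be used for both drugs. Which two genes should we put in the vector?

Ordinary yeast could ignore these drugs because they never get in, or because they get in and are never activated. Which it is decides how to spend your two slots. On your defined agar without thiamine, adenine, uracil or leucine, activation is the main barrier and no foreign transporter is needed, a result that rests on a small amount of experimental data and is not predictable beforehand.

I would choose human adenosine kinase, ADK, under TEF1 and human deoxycytidine kinase, DCK, under ADH1. Together they make yeast respond to both compounds. Their substrate preferences suggest that ADK serves araA and DCK serves araC, though that division of labor is less firmly established than the effectiveness of the pair. Giving a slot to a transporter would leave araA dependent on a kinase that handles it poorly.

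Before making all twelve mutants, run a dose series of each drug on the engineered parent, a Pol δ proofreading-deficient derivative and your empty-vector control. That will confirm sensitization on your plates and show whether tens of micromolar is enough.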